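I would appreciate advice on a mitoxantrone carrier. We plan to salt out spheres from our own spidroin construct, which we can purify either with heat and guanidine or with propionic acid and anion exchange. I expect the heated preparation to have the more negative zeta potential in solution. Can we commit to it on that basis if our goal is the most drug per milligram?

Make spheres from both preparations and measure their mitoxantrone uptake before committing. Dissolved protein can rank the routes backward: with one batch of MS2(9x), acid-purified silk is the less negative in solution, but its spheres are about twice as negative and hold around 1.7 times the doxorubicin. Your construct and drug differ, so take that as a reason to compare.

First test the stocks with a nucleic acid dye. The acid route omits DNase, and carryover could bind a cationic drug. If you detect any, try nuclease and clear away the fragments before comparing.

Add one volume of 10 mg/ml silk to ten volumes of 2 M potassium phosphate, pH 8. Leave it for 2 hours at room temperature and dialyze against water overnight. As a starting condition, give 1 mg of spheres a night in 1 ml of 25 µg/ml drug. Pellet them, multiply the fall in concentration by the volume, and divide by sphere mass. Commit to the route whose clean spheres carry more mitoxantrone.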